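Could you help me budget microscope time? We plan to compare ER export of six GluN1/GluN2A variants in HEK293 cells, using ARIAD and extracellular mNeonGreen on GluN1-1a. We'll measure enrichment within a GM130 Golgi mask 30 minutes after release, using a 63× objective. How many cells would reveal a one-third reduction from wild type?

That calculation assumes that occupancy of an intermediate compartment tracks the flow through it. When removal is brisk, even a large input leaves little to see. In activated T cells, freshly labelled mitochondrial protein is lost to lysosomes during a warm rest, so rapid turnover masquerades as weak synthesis.

If your receptors clear the Golgi quickly, there may be no wild-type rise to reduce, and extra cells would just consume bookings. Whatever the true reason, GluN1/GluN2A can arrive at the surface within an hour without detectable Golgi enrichment, in contrast to GluN1/GluN3A.

Experience varies between labs, so spend your first session checking. Image wild type by both Golgi overlap and surface staining at 0, 30, 60 and 120 minutes, including GluN1/GluN3A as a Golgi control. If the pattern holds, budget for unpermeabilized anti-mNeonGreen staining at 60 minutes. Aim for at least 50 cells per condition across independent transfections, with and without 1 µM ligand, and analyze log surface-to-total ratios with variant and ligand as factors.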